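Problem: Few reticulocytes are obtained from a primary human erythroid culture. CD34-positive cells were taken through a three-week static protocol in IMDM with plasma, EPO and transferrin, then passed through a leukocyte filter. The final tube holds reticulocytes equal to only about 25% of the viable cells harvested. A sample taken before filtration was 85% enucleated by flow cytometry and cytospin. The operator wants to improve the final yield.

Diagnosis: The basal medium is a suspect when cells remain nucleated, particularly around day 8 of differentiation in IMDM. In that situation, human plasma-like medium can give about double the enucleation. Here, however, 85% of the cells had already enucleated before filtration, as can happen with longer IMDM protocols. The culture made its reticulocytes, and they were lost during collection.

Action: Keep the medium and trace the loss in the usual way.

1. Sample the harvest, the filtrate and the final resuspended pellet. At each point, calculate reticulocyte number as viable cell concentration × volume × enucleated fraction, excluding extruded nuclei.
2. Divide each number by the preceding one to locate the largest drop.
3. If the filter is responsible, prime it with buffer, remove clumps before loading, check that its size suits the load, and rinse out the retained volume without forcing the flow.
4. If the drop follows centrifugation, inspect the supernatant for unpelleted cells or hemolysis, and adjust the spin and aspiration.

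Repeat these counts on the next harvest to confirm that recovery has improved.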